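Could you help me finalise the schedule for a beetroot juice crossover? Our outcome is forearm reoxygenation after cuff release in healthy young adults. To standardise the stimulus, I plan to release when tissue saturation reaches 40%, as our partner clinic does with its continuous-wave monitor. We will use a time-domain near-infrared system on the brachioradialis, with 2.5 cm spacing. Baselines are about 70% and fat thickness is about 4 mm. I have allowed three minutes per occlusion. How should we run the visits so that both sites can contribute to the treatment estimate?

Use a fixed occlusion duration at both sites, and estimate the juice effect separately for each device. Your instrument is unlikely to reach 40% in three minutes.

1. **Recalculate the timing.** With your setup, expect a fall near 4 percentage points per minute. Three minutes gives 70 − 4 × 3 = 58%, and reaching 40% takes (70 − 40)/4 = 7.5 minutes, assuming a steady slope. A clinical continuous-wave monitor can fall roughly 2.5 times as fast, so a shared target could impose very different periods of ischaemia. Readings depend on sampled volume and algorithm, and neither deeper sensing nor an oxygen-consumption calculation justifies expecting a faster fall.

2. **Pilot three minutes at each site.** Fit desaturation over the first minute, then settle on one duration. These planning figures rest on very few devices, and the clinic's model may behave differently.

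3. **Standardise placement.** Use the same muscle at every visit and record fat thickness, since even neighbouring forearm muscles can give different rates.

4. **Verify every occlusion.** Look for loss of the finger pulse. Do not raise the pressure merely because saturation falls slowly.

5. **Define recovery identically.** Fit from release to the baseline crossing. Expect about 1 point per second on your system, followed by an overshoot. The clinic's rate could be two or three times that, so base your sample size on variability measured with your own instrument.

6. **Check agreement before pooling.** Record some volunteers on both devices and plot the difference against the mean throughout the test. Similar baselines can conceal saturation-dependent disagreement that no constant offset removes. Check whether either device clips the minimum or overshoot at its reporting limits.

If the devices disagree, keep each participant on one instrument and report the two within-person treatment estimates. Without a gold standard, the disagreement cannot tell you which instrument is more accurate.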